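Magnetically labelled water, used in MRI to measure brain blood flow, seeps into the fluid around the brain. The usual analysis sets that fluid's signal to zero, so it is mostly credited to neighbouring grey matter, whose blood flow comes out too high.

Similarly, a model of seal tracks that permits only travel and one kind of search has no place for loose, wide searching. Some is booked as travel, and wide searchers seem to forage less.

In both, something ruled out beforehand swells another category.

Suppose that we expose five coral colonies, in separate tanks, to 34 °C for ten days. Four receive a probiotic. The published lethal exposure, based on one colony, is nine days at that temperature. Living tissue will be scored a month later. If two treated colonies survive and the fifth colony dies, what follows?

This design rules out unaided survival beforehand, so any that occurs must be entered under another heading. Natural tolerance is the fluid signal or the wide searching, and the probiotic, like grey matter or travel, collects the credit. Reanalysis cannot help here, because the necessary controls are missing.

No protection would have been shown. The one-sided Fisher's p is 0.6, and a single published death permits survival of up to 95%, which an extra day does not exclude. Whether these corals survive unaided has to be tested. Assume that some will, and randomise equal, concurrent groups: at least six colonies each, or about 26 to tell 90% survival from 50%.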